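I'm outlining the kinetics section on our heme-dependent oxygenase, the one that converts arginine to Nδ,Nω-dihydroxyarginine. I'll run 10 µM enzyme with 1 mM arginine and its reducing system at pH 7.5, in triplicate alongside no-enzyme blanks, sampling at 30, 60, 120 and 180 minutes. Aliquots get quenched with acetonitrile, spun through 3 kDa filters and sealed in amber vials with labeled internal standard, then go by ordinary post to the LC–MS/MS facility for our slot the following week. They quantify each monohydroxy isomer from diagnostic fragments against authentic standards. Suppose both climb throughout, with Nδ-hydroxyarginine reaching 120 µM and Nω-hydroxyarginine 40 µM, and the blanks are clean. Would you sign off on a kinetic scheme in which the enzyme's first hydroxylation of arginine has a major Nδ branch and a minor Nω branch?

The identifications look secure. Diagnostic fragments and authentic standards distinguish the isomers, and clean blanks argue against direct oxidation of arginine by the reducing system. Together the products represent at least sixteen turnovers, so material carried in with the enzyme is implausible. Acetonitrile and filtration should also prevent catalysis from continuing in the vials.

The scheme, however, requires that both compounds come directly from arginine and that their amounts reflect their rates of formation. An intermediate's concentration is what has formed minus what has been consumed. The Nω isomer could carry most of the flux and stay low because it is rapidly hydroxylated again, while the Nδ isomer accumulates as a poor substrate. Both could still climb throughout, and without a measurement of dihydroxyarginine the threefold ratio cannot rank the branches.

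Even the existence of two branches depends on the vials preserving what was present at the quench. They spend about a week in solution, partly at uncontrolled temperature, with any small reductants that passed the filter. Hydroxyguanidines are redox-labile, so there is a risk that the dihydroxy product loses an N-hydroxyl group and yields a monohydroxy isomer that the enzyme never released. That signal would rise with reaction time and be absent from blanks, which contain no product to decompose. Amber glass excludes only light, and an internal standard can correct for loss of a matching analyte but not for its formation from something else. Such breakdown is not established, but nothing in this design excludes it.

The scheme should not be signed off on these data, a judgment that can be made with high confidence even though the scheme may prove correct. The time course should be repeated beside the instrument with immediate analysis, measuring both isomers and the dihydroxy product from the first minutes, before much second hydroxylation occurs. A split of one late sample, reanalyzed after a week under postal conditions, would show whether storage generates either isomer.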